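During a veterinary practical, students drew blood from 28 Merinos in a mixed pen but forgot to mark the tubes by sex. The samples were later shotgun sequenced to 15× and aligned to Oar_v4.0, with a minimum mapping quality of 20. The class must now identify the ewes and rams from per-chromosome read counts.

**1. Which quantity separates the sexes?**

Use Rx, the mean of the 26 ratios of X to autosomal reads per base. Its interval is Rx ± 1.96 × SD/√26.

**2. Does 15× coverage make human cutoffs safe?**

No. This assembly shifts ewes to roughly 0.74 and rams to roughly 0.42 even in deep data, so normal ewes fail the 0.80 female requirement.

**3. Where do the cutoffs belong?**

Plot the flock and place them between its two clusters. Provisionally, intervals entirely above 0.65 indicate XX, those entirely below 0.50 indicate XY, and others remain unresolved.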